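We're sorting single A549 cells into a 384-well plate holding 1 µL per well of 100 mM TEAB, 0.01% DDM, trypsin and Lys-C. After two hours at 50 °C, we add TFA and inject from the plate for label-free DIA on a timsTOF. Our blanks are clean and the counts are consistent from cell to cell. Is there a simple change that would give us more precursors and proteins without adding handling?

Add fresh DTT to your master mix, starting at 1 mM. Your current recipe saves handling but sacrifices cysteine peptides, which remain disulfide-bonded or oxidize. You needn't alkylate: DTT protects them through digestion, and TFA takes over if you promptly reach about pH 2 and keep the plate cold. Untick fixed carbamidomethylation, or they will stay invisible. You could gain somewhere near a fifth more precursors and about half that proportion in proteins. Reports are inconsistent, however, so confirm it on one plate of size-matched cells, half without DTT, with randomized injections and cross-run matching disabled.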